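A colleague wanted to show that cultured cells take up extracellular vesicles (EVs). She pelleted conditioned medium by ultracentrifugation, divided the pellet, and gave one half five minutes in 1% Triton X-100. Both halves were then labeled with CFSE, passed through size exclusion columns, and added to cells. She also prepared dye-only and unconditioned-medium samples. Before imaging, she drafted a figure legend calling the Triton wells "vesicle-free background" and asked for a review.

Withhold that description until the treated eluate has been shown to lack labeled particles. Those wells could be about as bright as the untreated ones, with similar puncta, even if both other controls are dark. CFSE labels protein amines and the column sorts by size, so surviving vesicles and protein aggregates can both reach the cells.

She should compare the two eluates by particle counting, fluorescence, and electron microscopy. Remaining bilayers would call for a trial of more detergent solution and longer treatment. Fluorescent particles without bilayers would suggest aggregates and justify a density gradient. These are sensible precautions, but they are not proven cures, and the direct evidence for the problem comes from one EV source.

After dosing equal volumes from equal starting material, she should calculate the percentage of signal remaining as 100 × (treated − dye-only) / (untreated − dye-only) across independent preparations. A low value supports a detergent-sensitive source. A high value does not disprove uptake, but her legend should then say "cell-associated CFSE-labeled material."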